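How much of a measurement belongs to the thing it is named after? I have been reading about arginine-rich calf histone, traditionally treated as the protein H3. Other histones accompany it through purification and can dominate, so the balance reports much more H3 than is there.

Then there is drug extraction from plasma into detergent. With plenty of salt, the detergent settles between two watery layers. Pour off the top one, and the bottom one gets recorded as extract. Both totals contain something uninvited.

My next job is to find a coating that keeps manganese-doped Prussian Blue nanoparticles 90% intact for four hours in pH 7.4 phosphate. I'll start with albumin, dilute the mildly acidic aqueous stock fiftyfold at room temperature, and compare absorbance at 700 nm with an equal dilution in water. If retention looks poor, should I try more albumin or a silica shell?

My missing absorbance is another total. Decomposition is my H3 or detergent, and any optical response to the new pH is my extra protein or bottom layer. I could end up abandoning a perfectly good coating. I can't draw this contribution off with a syringe, but I may be able to separate it by speed.

Undoped, albumin-coated particles undergo a reversible blue shift at pH 7.4, dimming about 20% in seconds, whereas decomposition takes hours. For doped ones, that is only a suspicion. Before changing coatings, I'll blank with buffer and take each sample's reading within a minute of mixing into it as 100%. I'll also return a fresh aliquot to the stock's pH and correct for volume, which should recover the spectrum if the early drop is harmless.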